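Can making more of a protein make its regulation harder to see? In bacterial sensors, the activator BjaR should switch on a reporter when an inducer arrives. Produced in great excess, it drives transcription without waiting for the inducer, so the gap between off and on narrows.

TRPM6/TRPM7 ion channels offer another example. When overexpressed, they are reported to ignore magnesium-ATP inside the cell, yet it substantially inhibits native channels in mouse placental stem cells. Nobody has established why. In each case, behaviour at high abundance understates a real control.

Exercise.

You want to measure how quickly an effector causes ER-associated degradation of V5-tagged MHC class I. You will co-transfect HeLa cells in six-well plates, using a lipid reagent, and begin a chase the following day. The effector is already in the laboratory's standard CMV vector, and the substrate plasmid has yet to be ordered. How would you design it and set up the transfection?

Solution. The open decision is how much of the regulated protein to make. Copies that outnumber their cellular partners can escape control. Class I stands where BjaR and the channels stood, so reusing the strong standard vector risks making its destruction look slow. The parallels cannot identify a suitable promoter, which has to be known for these cells.

In HeLa, CMV-driven class I can be bound by ample effector and still remain largely stable, probably because endogenous ubiquitination and extraction factors run short. Order the substrate under the weaker SFFV U3 promoter, leaving the effector under CMV. Screen 50 to 500 ng of substrate plasmid per well with total DNA fixed. Adopt the lowest reliably quantifiable amount, and then titrate the effector.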